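Any test modelled on the usual winner risks failing an unusual one. Drug hunters often keep only those computer models of a receptor that hold a molecule as its crystal structure does. That can eliminate the best model for finding new drugs, whose oddly shaped pocket possibly fits other compounds better.

Cell biologists adding a gene for the clock protein CRY1 naturally keep cells with extra protein. Yet working cells can contain less, possibly because CRY1 suppresses its own production and its protective partners. The mechanisms differ, but both screens dismiss good candidates without trying them.

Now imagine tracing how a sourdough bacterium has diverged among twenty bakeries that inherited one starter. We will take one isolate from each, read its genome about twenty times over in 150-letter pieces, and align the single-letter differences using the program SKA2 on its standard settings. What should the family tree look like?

This program also dismisses candidates unheard, so true ones that look unconventional will be undercounted. It expects a real stretch of DNA to turn up at least five times. With so little sequencing, and after quality checks, many real stretches don't. These are our odd pockets and faint cells, and losing them shortens the branches, making the bakeries' bacteria look too closely related.

At this depth, the standard setting can hide more than half of the differences. The remedy is to run the companion command `ska cov`, which shows where rare reading errors give way to real sequence, and rebuild with `--min-count` set at that boundary. Expect a value near 3, and a tree containing about 90% of the differences.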